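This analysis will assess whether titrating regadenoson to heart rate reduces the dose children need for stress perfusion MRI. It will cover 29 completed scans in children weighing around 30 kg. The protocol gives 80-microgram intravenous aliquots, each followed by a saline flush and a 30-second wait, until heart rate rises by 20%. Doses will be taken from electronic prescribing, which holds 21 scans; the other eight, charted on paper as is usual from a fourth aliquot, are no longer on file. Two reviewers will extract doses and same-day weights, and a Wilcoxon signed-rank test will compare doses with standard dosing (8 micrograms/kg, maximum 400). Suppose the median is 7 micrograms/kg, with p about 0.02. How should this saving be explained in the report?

Titration builds the dose in 80-microgram steps, and charting moves to paper at the fourth. For a 30 kg child, three aliquots give 8 micrograms/kg, exactly the standard dose, while four give about 10.7. The electronic records therefore largely capture children who needed the standard dose or less, and the eight missing scans are those that probably needed more. An apparent saving is almost guaranteed by this filter.

Restoring those eight, over a quarter of the series, would move the median to about the 15th lowest of the 21 known doses, probably near 8 micrograms/kg. They would also add large differences in the opposite direction to the signed-rank test, very likely removing its significance.

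The report should not present 7 micrograms/kg as a saving, and should explain that the highest doses were selectively lost. We will seek those doses in MRI logs or scan reports and otherwise reanalyse all 29, assigning each missing scan at least 320 micrograms with its recorded weight, as the best case for titration.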